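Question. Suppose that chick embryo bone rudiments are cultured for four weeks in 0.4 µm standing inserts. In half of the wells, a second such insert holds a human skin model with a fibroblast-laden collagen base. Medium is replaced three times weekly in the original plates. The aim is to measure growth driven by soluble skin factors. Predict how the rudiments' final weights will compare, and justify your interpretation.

Model answer. This design keeps crawling cells close to a specimen for weeks, then judges the specimen by its mass. Over such periods confinement may fail unnoticed, and a balance cannot distinguish growth from within from material added outside.

The co-cultured rudiments may therefore be heavier for two reasons: skin factors could stimulate them, or skin fibroblasts could sheathe them. A sheath might look like the rudiment's own fibrous covering, and would cause the soluble effect to be overestimated by an unknown amount.

Fibroblasts from collagen-based tissue can reach a neighboring insert and embed its contents within about three weeks, even with 0.4 µm membranes. The shared floor offers a conceivable path, but none has been demonstrated. Because laboratories differ in what they find, crossover should be tested for rather than presumed.

Floors, insert walls and rudiments should be examined weekly. Before weighing, each rudiment should be imaged where it lies. It should then be tested, with its covering, for a human marker, using skin model and unexposed rudiments as controls. If human cells are present, the extra weight cannot all be assigned to the rudiment. The experiment should then be repeated with hanging inserts, or with fresh plates at every medium change, and separation checked again.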